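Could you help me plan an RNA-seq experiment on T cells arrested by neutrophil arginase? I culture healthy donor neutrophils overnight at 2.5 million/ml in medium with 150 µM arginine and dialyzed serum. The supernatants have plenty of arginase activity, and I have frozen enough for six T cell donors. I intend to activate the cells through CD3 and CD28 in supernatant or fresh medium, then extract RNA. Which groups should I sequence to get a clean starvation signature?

Make new supernatant conditioned for 72 hours, and confirm that it stops division before sequencing anything. Your overnight batch will probably increase proliferation. Neutrophils release a small T cell stimulant within minutes, whereas their arginase needs about 48 to 72 hours of conditioning to dominate. An activity assay measures capacity under optimized conditions, so your readings do not establish starvation.

Keep your density and harvest at 30 minutes and 24, 48 and 72 hours, with and without 1 mM nor-NOHA from the start. Measure the remaining arginine. Activate T cells in each supernatant for 48 hours, pulse with labeled thymidine for 16 hours, and divide counts by the same donor's activated medium control. Choose a harvest with low arginine and a ratio well below one. This pilot matters because the timings come from one laboratory.

Then sequence cells in that supernatant, the same supernatant plus 1,000 µM arginine, control medium and arginine-free medium. The add-back comparison best isolates starvation, since both groups contain the stimulant. Expect the rescued cells to outgrow the control.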